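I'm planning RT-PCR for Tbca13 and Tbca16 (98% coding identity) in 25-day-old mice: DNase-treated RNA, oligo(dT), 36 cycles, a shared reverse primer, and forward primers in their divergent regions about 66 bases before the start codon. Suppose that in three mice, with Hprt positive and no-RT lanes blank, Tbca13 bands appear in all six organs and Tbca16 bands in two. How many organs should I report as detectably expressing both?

Let's start with whether each band belongs to the gene we assign it to. With 98% coding identity and a shared reverse primer, cross-amplification is a fair concern, especially after 36 cycles. However, our specificity comes from the forward primers, which sit upstream where the sequences diverge, so the coding identity says little about their ability to discriminate.

We also have a useful internal check. Four organs contain amplifiable Tbca13 cDNA yet give no Tbca16 band. If the Tbca16 primer readily copied Tbca13, we would expect bands there too, unless the two positive organs had far more Tbca13 and the mismatches were weak. Could the Tbca13 primer instead be copying Tbca16 in those two organs? It would have to misprime in a divergent region, and Tbca13 would have to be absent from exactly those organs despite appearing in all the others. That is unlikely, and sequencing the products would readily confirm their identity.

Could genomic DNA supply the bands? We treated with DNase and the no-RT lanes are blank, so the signal depends on RNA. Positive Hprt and Tbca13 reactions also show that the four Tbca16-negative samples contain usable cDNA.

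We should report two of the six organs as detectably expressing both genes at 25 days. In the other four, Tbca13 was detected and Tbca16 was not detected under these conditions.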